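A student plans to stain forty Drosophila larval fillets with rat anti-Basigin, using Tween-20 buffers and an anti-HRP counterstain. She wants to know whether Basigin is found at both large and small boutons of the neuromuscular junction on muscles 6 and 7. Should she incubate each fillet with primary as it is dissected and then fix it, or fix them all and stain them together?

Fixing ahead of an antibody raises the question of access, because a covered or altered site makes a protein seem missing. In a similar way, a purified protein can fail a binding test when paired with a copy of itself, probably because the pairing buries its contact surface.

Basigin does suffer such a false negative, possibly through masking. Fixed-first epidermis shows no specific signal even beside bright junctions, and needs 15 minutes of primary before fixation. To mislead, however, the loss must fall on the structure being scored. This student scores only boutons, where Basigin stains well after fixation. Her epidermis can stay blank without changing the answer.

She should therefore fix first and stain the batch together. She should keep Tween-20 in place of Triton X-100, as this antibody reportedly requires, and score the boutons as usual.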